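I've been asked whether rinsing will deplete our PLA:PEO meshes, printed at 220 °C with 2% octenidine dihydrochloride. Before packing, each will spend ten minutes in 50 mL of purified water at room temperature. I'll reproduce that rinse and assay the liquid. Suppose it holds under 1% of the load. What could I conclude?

I'd be reading a low dissolved amount from a material that has been through heat. Processing can reduce solubility, and then the liquid sets the reading. This drug can become sparingly soluble at 220 °C, possibly through HCl loss, so water can badly understate what a print is able to release.

But that only misleads when water stands in for some other environment. Here the water rinse is the very thing I'm asked about, at the same volume, time and temperature. Whether the polymer holds the drug or the water fails to dissolve it, it doesn't leach out.

I'll use water as planned, and that result would let me report that rinsing dissolves away under 1% of the load.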